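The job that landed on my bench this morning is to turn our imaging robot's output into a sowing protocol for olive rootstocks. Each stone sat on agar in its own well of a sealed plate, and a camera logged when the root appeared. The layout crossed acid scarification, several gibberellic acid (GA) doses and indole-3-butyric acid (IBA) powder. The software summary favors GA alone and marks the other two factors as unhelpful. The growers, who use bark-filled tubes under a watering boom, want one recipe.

A sealed well is really a tiny Petri dish, because nothing drains from it. Under the boom, GA may leach away before enough gets through an intact pit, which could make scarification necessary. IBA powder might encourage mold on wet agar yet be harmless in bark that dries. The robot's favorite could therefore fail while a combination it rejected succeeds. Above all, I must try the combinations in the growers' tubes before I cut any step.

I will use the plates to choose doses and read each combination separately, since acid could help with IBA, hurt without it, and average out to nothing.

I need six groups: untreated, acid, GA, IBA, acid plus GA, and all three. About 70 stones per group should expose large differences. I will sow one per tube in randomized positions, with the usual bark and watering schedule.

The acid time needs calibrating for these pits, with proper protection for handling it. Acid goes first because it would degrade the hormones, and then I neutralize, wash and dry. Next comes the GA soak, followed by draining and drying. IBA goes on last so that soaking cannot remove it.

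Emergence takes longer than a root takes to show on camera, so I will count for at least two months, and longer if seedlings are still appearing. My outcome is live seedlings per stone sown. I will fit a binomial model, adding the matching plate data with a treatment-by-setting interaction to see whether the effects change. If nothing comes up, I will check viability before blaming the treatments.

The evidence for such reversals is narrow, the leaching and mold explanations are untested, and some seeds need only acid. Comparing acid plus GA with the full combination will show whether the powder earns its place. The growers will get whatever performs best in their tubes.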